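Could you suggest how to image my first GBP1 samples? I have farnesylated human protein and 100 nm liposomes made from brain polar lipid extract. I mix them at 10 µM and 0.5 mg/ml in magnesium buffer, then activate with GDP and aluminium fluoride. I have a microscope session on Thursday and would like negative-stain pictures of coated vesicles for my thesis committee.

Your mixture is suitable, so go ahead with ordinary negative staining.

Trouble arises when the vesicles are made from Folch fraction I. Activated GBP1 then mostly tucks its farnesyl groups into its own discs and stacks, leaving the membranes bare. Extra phosphatidylserine or PI(4,5)P2 does not cure this, although 25% cholesterol does. You are using brain polar extract, which supports stable coats, so there is nothing to reformulate.

1. Activate with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature.
2. Prepare the customary sample without liposomes alongside it.
3. Dilute both tenfold, apply them to grids and stain.
4. Photograph whole fields as well as individual vesicles.

Look for a fringe that follows each vesicle's outline. It should be roughly 28 nm deep, although stain can alter the dimensions, and you can read it as the coat.

Experience with these extracts is mixed between labs and may not carry over to every batch, so check on Thursday that fringed vesicles are typical of your grid before choosing pictures.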